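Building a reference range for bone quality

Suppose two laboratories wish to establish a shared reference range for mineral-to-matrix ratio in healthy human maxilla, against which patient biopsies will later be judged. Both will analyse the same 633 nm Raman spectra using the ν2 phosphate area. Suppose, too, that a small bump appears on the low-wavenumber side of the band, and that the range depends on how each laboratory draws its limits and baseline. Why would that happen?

The bump comes from the organic matrix. It peaks near 393 cm⁻¹, occupies approximately 380–410 cm⁻¹, and merges with the phosphate band. A laboratory that integrates across it credits matrix to the mineral and obtains higher ratios. One that rests its baseline on it can remove true phosphate and obtain lower ones. The same biopsy could thus be judged differently in the two places.

The shared protocol should exclude the shoulder from both operations. It should first specify a background correction with no anchor in that interval. Beginning with an averaged spectrum, the analyst then fits 375–500 cm⁻¹ with four phosphate Gaussians and an organic Gaussian near 392 cm⁻¹. Only the first four are summed for the mineral area. Before noisy or lower-resolution spectra are admitted, the fit must be shown to behave stably on them.

Alternatively, both laboratories can integrate 410–460 cm⁻¹ alone. Which option performs better has not been settled by comparing them directly. Matrix also scatters beneath the main band, accounting for something like 15% of this window in bovine cortical bone, and fitting may likewise leave that contribution in the mineral total. The percentage indicates scale and must not be applied as an adjustment.

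Earlier values that include the shoulder should be checked using the most and least mineralised specimens. Each ratio is computed twice from one fit, once with the organic component and once without, because trimming the integration limits would also trim phosphate. Deproteinised bone, fitted in the same way, should yield a negligible organic area, and otherwise the baseline or fit needs revision. A shift larger than repeat scatter requires reprocessing every specimen. A smaller shift means that the shoulder is unimportant, without clearing the signal beneath the band.

The overlap is established in human maxilla, but should be looked for afresh in diseased or newly formed tissue. Inspect those biopsies for it, and process patients and reference specimens by one agreed protocol.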